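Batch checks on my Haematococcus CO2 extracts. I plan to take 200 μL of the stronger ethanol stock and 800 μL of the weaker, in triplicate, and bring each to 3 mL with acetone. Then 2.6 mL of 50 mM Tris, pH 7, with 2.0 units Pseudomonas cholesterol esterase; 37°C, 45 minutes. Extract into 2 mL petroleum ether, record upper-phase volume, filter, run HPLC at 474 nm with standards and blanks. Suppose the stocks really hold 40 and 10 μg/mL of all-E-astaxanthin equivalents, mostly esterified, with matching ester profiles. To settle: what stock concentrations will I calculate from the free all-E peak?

Let's start with what goes into each tube. We have 0.2 mL at 40 μg/mL or 0.8 mL at 10 μg/mL, so both hold 8 μg, with matching esters and equal enzyme.

What differs is ethanol, at about 3.6% and 14% of the 5.6 mL reaction. Could that leave more esters uncleaved in the weaker sample? Ethanol replaces acetone, so we have about 54% organic solvent either way, a normal level for this robust enzyme. We also have only about 27 nmol of ester bonds at most, against a nominal capacity of 2 μmol per minute. Astaxanthin esters are slower substrates, but inhibition would have to be severe to matter. Any transfer of fatty acids to ethanol would still release free astaxanthin.

Could the solvent swap alter extraction? Acetone partly enters the petroleum ether, so the upper volumes may differ, but we measure them. Astaxanthin favours that layer over the watery one, so losses should be modest and similar.

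We should calculate about 40 and 10 μg/mL, perhaps slightly less after a single extraction, preserving the fourfold ratio. We multiply the HPLC concentration by the measured upper-phase volume, then divide by 0.2 or 0.8 mL.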